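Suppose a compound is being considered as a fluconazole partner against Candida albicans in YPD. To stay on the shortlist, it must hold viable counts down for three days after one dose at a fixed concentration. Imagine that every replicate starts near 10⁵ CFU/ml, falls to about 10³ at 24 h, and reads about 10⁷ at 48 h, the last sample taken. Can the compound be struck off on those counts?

Begin with what a colony count represents. It is the starting population, less the cells killed, plus those added by division. A low early count therefore fits two futures, one in which survivors stay suppressed and one in which they multiply. Both occur with fluconazole: brefeldin A and cyclosporin A give similar killing at 24 h, but only the cyclosporin cultures regrow by 72 h. It follows that partners which still look effective must be ranked on their 72 h counts.

A high count carries no such ambiguity. Staying down for three days requires being down on the second day, and these supposed cultures are not. Their rise from the lowest point is

log₁₀(10⁷) − log₁₀(10³) = 4 logs,

which leaves every replicate a hundredfold above its inoculum. No later reading could undo that failure. Its cause does not affect the decision either, because the requirement fixes both the dose and the schedule.

The straightforward reading holds. Strike the compound off at this dose, without repeating the experiment for a 72 h sample.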